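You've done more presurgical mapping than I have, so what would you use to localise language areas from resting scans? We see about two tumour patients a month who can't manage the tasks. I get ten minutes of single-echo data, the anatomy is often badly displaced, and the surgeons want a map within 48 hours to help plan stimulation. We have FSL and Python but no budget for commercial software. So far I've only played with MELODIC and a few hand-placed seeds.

I'd stay with single-patient MELODIC, rank the components against a language template and confirm with seeds. ICA copes well with displaced anatomy, and this fits within a day.

1. Preprocess in native space with motion correction, fieldmap correction if available, 5 mm smoothing and a 100-second high-pass. Register to the T1 with BBR.
2. Run MELODIC at 20, 30 and 50 components, since language can merge or split at any one setting.
3. Warp a template, such as the Fedorenko lab's LanA atlas, to the patient with the tumour masked out, and rank components using fslcc.
4. Inspect the top few for coupled inferior frontal and posterior temporal regions that persist across runs. Default mode and frontoparietal networks are the usual impostors.
5. Cross-check with 6 mm seeds in intact language cortex, then export onto the navigation T1, verifying left and right.

If ICA gives nothing convincing, seed from the contralateral inferior frontal gyrus. Passive story listening is a useful addition for patients who can tolerate five more minutes.

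Tell the surgeons that the map only guides stimulation. It can't reliably establish dominance, and neurovascular uncoupling can make functioning cortex near the tumour look silent. Before the first case, try the pipeline on a few patients with good task maps.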